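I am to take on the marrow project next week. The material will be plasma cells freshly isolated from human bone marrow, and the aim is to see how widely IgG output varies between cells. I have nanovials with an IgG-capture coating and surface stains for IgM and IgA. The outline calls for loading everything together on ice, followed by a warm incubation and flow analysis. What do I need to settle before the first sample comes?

The weak end of the distribution needs the most thought. All the cells will share one liquid during loading, and the coating will hold IgG whoever made it. Ordinary rinsing won't take it off again. I can't count on the ice, because with cultured human B cells, nanovials containing IgM-positive cells gain false IgG signal despite cold loading. In that system, soluble anti-IgG lowers it. That benefit isn't established for fresh plasma cells, so I should treat blocking as something to test.

I'll divide one preparation, making sure it includes IgM- or IgA-positive cells as known IgG non-secretors. One half will get soluble anti-IgG before it sees any nanovials, borrowing the B cell dose of 25 µg/mL in the cell suspension. The other half will get none. I'll load both on ice and strain and rinse both before warming, so the blocker can't compete during capture.

I am looking for dimmer non-secretors, not necessarily blank ones, alongside a bright population that holds its brightness. If I get both, I'll block the remaining marrow samples.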